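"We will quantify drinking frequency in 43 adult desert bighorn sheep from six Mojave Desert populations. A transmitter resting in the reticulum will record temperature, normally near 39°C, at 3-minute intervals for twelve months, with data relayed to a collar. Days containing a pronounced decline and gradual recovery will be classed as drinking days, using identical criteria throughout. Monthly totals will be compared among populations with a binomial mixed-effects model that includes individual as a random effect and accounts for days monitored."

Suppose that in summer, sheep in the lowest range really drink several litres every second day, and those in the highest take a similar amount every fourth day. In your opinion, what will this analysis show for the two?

The comparison depends on drinks being detected about equally well in both ranges. Swallowed water enters the reticulum and rumen, cools the contents around the transmitter within minutes, and is rewarmed over roughly an hour or more. Readings every three minutes will trace that pattern clearly.

Summer water will be warmer in the lowest range, which raises the question of whether drinks there could be missed, shrinking the difference. For that to happen, the water would have to be close to body temperature or the drinks very small. Water in springs, rock pools and storage tanks generally stays well below peak afternoon air temperature. As a rough estimate, three litres at 30°C mixed into eight litres of contents at 39°C would lower the temperature by about 2.5°C, and the initial fall at the transmitter would be greater. Cooler water at altitude will give deeper dips, but either dip counts as one drinking day.

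The model suits these data, since it allows for unequal monitoring and repeated records from each animal. About seven sheep per population, each followed all summer, should be enough to resolve a twofold difference.

The analysis should therefore recover the true pattern, with a daily drinking probability near 0.5 in the lowest range and 0.25 in the highest. That is about 15 drinking days a month against seven or eight, or an odds ratio of about three.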